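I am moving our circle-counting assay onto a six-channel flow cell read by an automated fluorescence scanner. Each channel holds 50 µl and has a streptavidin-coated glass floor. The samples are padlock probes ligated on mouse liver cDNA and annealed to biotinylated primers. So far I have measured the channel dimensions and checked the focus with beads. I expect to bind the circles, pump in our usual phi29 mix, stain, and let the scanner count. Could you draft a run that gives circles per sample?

The most important change is to put 15% PEG 4000 in the amplification mix. Your channel floor is the same kind of surface as a streptavidin slide, where products made in ordinary buffer stretch out into dim objects with several maxima. The scanner would skip some and divide others. With PEG, each captured circle gives approximately one bright, round spot. It may work by keeping growing DNA off the glass, although that is unproven. Compaction oligonucleotides give far fewer spots and are not worth adding.

1. Load the circles in 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20. Allow two hours at 37 °C without letting the channels dry. Flush twice, saving the outflow and a portion of the input.
2. Per channel, mix 27.75 µl of water, 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs and 1 µl of phi29 at 10 U/µl. Scale up to cover the tubing, and pump slowly because the mix is viscous.
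3. Seal the ports, keep the device humidified at 37 °C for two hours, and flush twice. The products stay compact once the PEG is gone.
4. Stain for ten minutes at 37 °C with 100 nM detection oligonucleotide in the loading buffer plus 10% dextran sulfate. Wash, then scan at least three fields along each channel at 20×.
5. Multiply the average field count by the coated area divided by the field area.
6. Measure input and outflow by digital PCR across the ligation junction. Their difference estimates captured circles, which your spot total should approach. Divide spots by the captured fraction to obtain circles loaded.

The 15% figure comes from a single slide type, so devote your first device to 0, 10, 15 and 20% PEG and choose by count, brightness and roundness. Then confirm that a dilution series has a log-log slope near one. Roughly 1 fM to 10 pM is typical, but channel height will shift the point at which spots merge.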